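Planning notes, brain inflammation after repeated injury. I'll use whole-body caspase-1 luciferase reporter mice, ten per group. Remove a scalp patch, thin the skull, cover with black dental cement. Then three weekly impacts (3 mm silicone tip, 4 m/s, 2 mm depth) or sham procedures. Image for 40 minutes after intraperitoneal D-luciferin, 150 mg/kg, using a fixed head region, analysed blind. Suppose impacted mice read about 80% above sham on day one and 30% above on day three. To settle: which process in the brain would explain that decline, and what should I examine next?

Light from the brain must cross the covering to reach the camera. Black dental cement absorbs visible light strongly, and a normal layer is effectively opaque. It therefore defeats the skull thinning and hides the cortex of greatest interest.

The reporter is expressed throughout the body, so a fixed head region still collects light from the scalp margins, muscle and bone around the cap. These tissues are superficial, receive luciferin more readily than brain does, and are irritated by surgery and cement. Shams account for that irritation, but not for bruising or movement of the cap against the wound during impact. Some brain light could scatter around the edge, but it would need to outshine these much better placed sources, which is unlikely.

The fall from 80% to 30% thus most likely reflects subsiding inflammation in tissue around the cap, and it cannot be assigned to a brain process. First check the images for a dark cap with a bright rim, and test cured cement over a light source. Then replace it with clear cyanoacrylate or transparent cement and measure over the window. On days one and three, image brain, skull and scalp separately ex vivo in equal luciferin, and assay cortical cleaved caspase-1 before pursuing a mechanism.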